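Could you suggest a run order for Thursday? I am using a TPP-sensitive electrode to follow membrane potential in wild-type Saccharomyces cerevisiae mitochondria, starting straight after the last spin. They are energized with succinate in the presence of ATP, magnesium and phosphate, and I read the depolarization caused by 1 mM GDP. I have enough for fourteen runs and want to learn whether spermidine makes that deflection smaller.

Spend run one on GDP without treatment, and keep it out of both averages. Depolarization can be around 20 mV initially, then only about 4 mV in subsequent aliquots, mirroring a fall in respiratory stimulation that lasts hours. Even a balanced schedule would hand that large value to one group.

Start vehicle runs 15–30 minutes afterward, continuing until two in a row agree within your electrode's repeatability. Then interleave spermidine and vehicle, and finish with vehicle to verify the level held. Evidence is limited to one laboratory's strain, so rely on your own plateau.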